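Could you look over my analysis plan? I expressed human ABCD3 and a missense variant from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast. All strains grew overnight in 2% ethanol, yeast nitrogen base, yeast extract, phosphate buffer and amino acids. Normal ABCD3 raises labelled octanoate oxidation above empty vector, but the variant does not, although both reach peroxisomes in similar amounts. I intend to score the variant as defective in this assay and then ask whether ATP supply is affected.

Go ahead with that reading. A flat ABCD3 result is suspect when cells have grown with oleate or Tween 80, because the resulting oleoyl-CoA apparently competes with ATP for the transporter. Your ethanol medium contains neither, and normal ABCD3 works in it, so you have no reason to change the cultures.

For each independent transformant, sum the labelled CO₂ and acid-soluble products and divide by incubation time and cell number. Subtract the empty-vector rate from the same run. Report the variant's gain relative to that of normal ABCD3, with its uncertainty. Similar peroxisomal amounts make poor expression or targeting an unlikely explanation.

Then address ATP directly, because oxidation also depends on CoA. Express a peroxisomal ATeam sensor, grow the cells as before, and read them in MES with 2% glucose. Correct for background and subtract the nonbinding sensor's 527/475 nm ratio from the active sensor's ratio. Use a cytosolic sensor to verify that the strains have comparable ATP outside the organelle.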